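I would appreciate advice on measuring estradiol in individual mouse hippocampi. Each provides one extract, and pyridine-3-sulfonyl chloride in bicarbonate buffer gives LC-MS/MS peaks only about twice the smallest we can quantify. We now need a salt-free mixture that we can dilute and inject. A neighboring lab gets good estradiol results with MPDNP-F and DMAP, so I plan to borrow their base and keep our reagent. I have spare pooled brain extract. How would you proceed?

Your neighbors use an activated aryl fluoride, while you use a sulfonyl chloride, and a base that serves one need not serve the other. Relative to buffer, DMAP yields around two thirds as much with dansyl chloride and less than half with your reagent. That would erase your twofold margin. Choose quinuclidine, which should retain your present yield.

Practice on the pool first. Treat dried, spiked portions with your reagent and quinuclidine free base in acetonitrile. Provide sufficient base to absorb the HCl generated, with another equivalent if the reagent comes as its hydrochloride. Take 60 °C for 15 minutes as a provisional setting, and vary time and base concentration in replicates to find the plateau.

The recommendation has not been widely tested, so run matching portions in buffer and give both sets the same desalting. Divide the quinuclidine product area by the buffer product area, without internal standard correction, and look for a value near one. Finally, divert the early base peak to waste and confirm your quantification limit in brain matrix before committing any individual hippocampus.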